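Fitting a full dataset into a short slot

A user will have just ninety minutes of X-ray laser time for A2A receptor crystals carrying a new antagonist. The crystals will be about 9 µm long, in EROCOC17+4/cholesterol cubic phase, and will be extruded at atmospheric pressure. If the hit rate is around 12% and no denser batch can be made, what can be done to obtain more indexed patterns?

The usual response is to keep the injector at 20 °C and tune for a smooth stream and a high percentage of hits indexed. Both criteria steer you away from the more productive condition. At 4 °C this sample flows less evenly and a lower percentage indexes, yet indexed patterns accumulate almost twice as fast. Cooling is the main fix.

1. Prepare a matrix that stays fluid in the cold. EROCOC17+4 and cholesterol at 9:1 (w/w) will serve, although it is not demonstrably the best mixture for injection. Grow crystals at 20 °C, raising the PEG above monoolein conditions if necessary.

2. Load about 25 µL, insulate the injector and bring it to 4 °C. Run 0.24 µL/min through a 75 µm nozzle, with 30 Hz pulses and helium sheath gas at room temperature.

3. Let the lumps pass. Expect a broader, irregular stream that breaks less frequently. Some of the extra hits probably reflect the longer beam path, while many may reflect material staying in the beam and possibly being shot again.

4. Check the lipid signal. A broad band around 4.6 Å means fluid chains, but is not proof of a cubic phase. If sharp lipid rings show up, warm back to 20 °C.

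5. Open some unindexed hits. Multiple crystals in a shot are the suspected cause of their increased share. If you mostly find superimposed lattices, try multi-lattice indexing. Dilution is appropriate when hits run well above 63% and the overlaps resist indexing.

6. Judge progress from the merge. Expect roughly a third more reflection measurements per frame at the same resolution, so do not finish early on the strength of the pattern count.

Different crystals or hardware would call for a cold-tolerance check and a 20, 4, 20 °C comparison first. For the sample described here, start at 4 °C and use the full ninety minutes.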